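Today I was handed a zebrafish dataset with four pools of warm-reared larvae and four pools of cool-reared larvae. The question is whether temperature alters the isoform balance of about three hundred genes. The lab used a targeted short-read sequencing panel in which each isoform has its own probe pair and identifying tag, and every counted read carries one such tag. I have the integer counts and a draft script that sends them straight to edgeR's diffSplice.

Should I divide by quantification overdispersion first? That matters when reads could come from several isoforms. It then helps edgeR, limma and DEXSeq, scarcely helps DRIMSeq, and hurts satuRn, which needs raw counts. But these tags assign every read outright, so I have nothing to correct.

I will run the script on the counts as supplied. With four replicates, the current diffSplice should find more than satuRn while limiting false discoveries. Labs disagree on such comparisons, so I will check that my t-test P-values lie flat beyond a peak near zero.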